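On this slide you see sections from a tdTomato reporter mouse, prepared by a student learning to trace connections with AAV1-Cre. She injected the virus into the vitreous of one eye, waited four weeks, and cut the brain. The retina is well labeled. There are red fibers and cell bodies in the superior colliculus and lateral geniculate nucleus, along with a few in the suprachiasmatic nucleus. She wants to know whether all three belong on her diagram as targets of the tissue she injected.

Most of you would check the injection, compare the labeled regions with known anatomy, and draw the three arrows. Here you would be right.

When would suprachiasmatic cells make us hesitate? They would after an injection into the cerebellar nuclei. From there, AAV1-Cre can infect the parabrachial nucleus, probably by flowing along the superior cerebellar peduncle, while the injection spot still looks neat. Parabrachial targets then light up, including reuniens, the amygdala, and possibly the suprachiasmatic nucleus.

But look at where her needle went. Fluid placed in the eye has no path along that peduncle. Moreover, conventional tracing has long established all three regions as retinal targets, with the suprachiasmatic nucleus supplied by the retinohypothalamic tract.

So she proceeds in the ordinary way. She confirms labeling in retinal ganglion cells, follows their axons through the optic nerve and chiasm, and checks that the red cell bodies lie within retinal terminal fields. She compares an uninjected reporter mouse for background, counts cells on both sides, and draws her three arrows.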